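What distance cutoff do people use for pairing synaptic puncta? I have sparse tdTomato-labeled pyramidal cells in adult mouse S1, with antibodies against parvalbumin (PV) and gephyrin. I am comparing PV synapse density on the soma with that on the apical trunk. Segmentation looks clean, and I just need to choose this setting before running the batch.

Start at 0.15 µm between edges in 3D, but your choice of marker needs attention first. Something like 20–35% of PV synapses on cell bodies show no detectable gephyrin, compared with around 10% on dendrites. Your pipeline would therefore tilt the comparison toward the trunk. Switching to a gephyrin intrabody won't cure that.

Stain neighboring sections for PV, VGAT and GABA-A receptor α1. Call it a synapse when a PV bouton touches your cell, contains VGAT and meets the distance cutoff to α1 on that cell's membrane. If you keep gephyrin, use it only to annotate accepted synapses.

Don't simply scale up your present counts using my percentages, since the evidence is limited and cells vary. Check what fraction of independently identified synapses your new rule finds, ideally with correlative EM, once for somata and once for trunks. Subtract the chance count obtained with a shifted α1 channel, then divide by the matching fraction. Show all contacts beside the confirmed ones, and make sure your conclusion survives different thresholds.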